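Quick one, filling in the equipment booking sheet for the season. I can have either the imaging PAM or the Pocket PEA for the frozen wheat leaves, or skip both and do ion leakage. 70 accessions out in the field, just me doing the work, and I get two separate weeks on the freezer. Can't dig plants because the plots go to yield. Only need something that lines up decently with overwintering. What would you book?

Book the Pocket PEA. Each reading takes seconds, and fluorescence after freezing field-hardened leaves generally tracks wheat overwintering well enough for ranking. The imaging PAM is better for mapping damage within a leaf. Ion leakage is a sound fallback, but the washing and repeat readings are a lot for one person.

- If your winters are cold, book both freezer weeks in late winter, after weeks of frost but before spring growth. Earlier samples tend to track survival poorly. Avoid sampling straight after a mild spell if you can.
- Spend the first day trying hardy and tender checks at about −10, −14 and −18 °C, then use whichever separates them best. Recheck in the second week.
- Take eight to ten young, fully expanded, undamaged leaves per accession, spread across plots, and keep them cold in sealed bags. Split them into runs by field block, with checks in each.
- Add a little crushed ice to prevent supercooling, cool at 2 to 3 °C per hour, hold for about four hours and thaw overnight in the dark at 4 °C.
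- Clip the leaves for 20 to 30 minutes at room temperature, then record Fv/Fm, PIabs, RC/CS, TRo/CS and ETo/CS, keeping the time since thawing consistent. Rank on the last three. Count dead leaves as fully damaged rather than missing.
- As a rough check, those three should correlate negatively with dissipation (DIo/CS) across accessions. If not, sampling may have been too early, so rely on the later week.

Reserve about 40 leaf clips too, so one set can dark-adapt while you measure another.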